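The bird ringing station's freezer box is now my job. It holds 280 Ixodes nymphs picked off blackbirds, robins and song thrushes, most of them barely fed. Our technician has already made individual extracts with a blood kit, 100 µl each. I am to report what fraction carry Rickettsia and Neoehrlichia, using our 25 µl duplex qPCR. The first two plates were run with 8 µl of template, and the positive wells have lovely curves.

Those curves tell me little about the blank wells. Ticks taken off a host can yield inhibitory extracts even when they look unfed and have been through a blood kit. The cause is unknown, but the pattern tends to be all or nothing: one extract amplifies on time and the next gives no signal. One target can also fail while its partner works.

That knowledge comes from adult females off mammals, and laboratories disagree, so I need to test it on these nymphs.

First, I'll switch to 2 µl of undiluted extract per reaction, in duplicate, for every tick.

Second, I'll pick 45 negative extracts spanning all three bird species and every feeding stage. Unfed colony ticks won't do, since they could pass where mine fail.

Third, I'll spike the master mix to give 10,000 copies of each target per reaction, and run every chosen extract at 2, 5 and 10 µl beside a spike-only control.

Fourth, I'll tally outright failures for each target at each volume. This is the step that matters most. I'll look at Cq too, but averaging the wells that amplified would hide the problem. I'll accept only a volume with no failures, and go lower if 2 µl has any. A clean set would put the upper 95% limit near 3/45, or 7%.

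Fifth, I'll repeat all the 8 µl negatives at the validated volume before calculating prevalence. I can't just adjust by the failure rate, because choosing negatives favours inhibited extracts.

What do I lose? Detection is at best 1 − exp(−Nv/V), for N copies in eluate volume V and total tested volume v. With 100 copies in 100 µl, one 2 µl well gives 86% and two give 98%. If lighter infections matter to the station, I'll add wells.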